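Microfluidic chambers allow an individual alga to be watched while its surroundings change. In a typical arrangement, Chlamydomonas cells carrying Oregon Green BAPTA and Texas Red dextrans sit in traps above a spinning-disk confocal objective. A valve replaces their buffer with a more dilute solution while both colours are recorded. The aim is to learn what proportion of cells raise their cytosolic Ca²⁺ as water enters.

Fill the traps with a walled wild type. Although wall-deficient cells might seem easier to stretch, expect them to stay silent on dilution, while half or more of walled cells spike. Salt shock can reverse this ranking. The evidence is limited and the cause unproven, so accompany any wall mutant with walled controls.

Switch rapidly to deionized water containing 50 µM CaCl₂, since twofold dilution is too weak. Score green/red ratios exceeding 1.03 times baseline for at least two consecutive frames, checking false positives in unswitched chambers. A 10% cutoff misses most spikes.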